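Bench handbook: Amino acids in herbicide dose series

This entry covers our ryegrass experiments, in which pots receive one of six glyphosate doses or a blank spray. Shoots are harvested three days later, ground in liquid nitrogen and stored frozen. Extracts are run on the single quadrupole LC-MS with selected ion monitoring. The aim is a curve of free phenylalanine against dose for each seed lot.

A quick extraction with water could hide a fall in phenylalanine or invent a rise. Glyphosate can raise arogenate, which turns into phenylalanine under even mild acidity, so the error may vary with dose.

1. Extract 30–40 mg of powder for an hour on ice in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline to track losses.
2. Pellet debris at 20,000 × g for 5 minutes at 4 °C.
3. To 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10. **This step matters most**, because water converts about half the arogenate and buffer only a few percent.
4. Vortex for 5 minutes, spin again and freeze-dry up to 250 µL of upper phase.
5. Dissolve in 100 µL of 80% methanol with 1 mM NaOH to maintain alkalinity.
6. Run zwitterionic HILIC, monitoring negative m/z 164. Count only the peak matching authentic phenylalanine, since arogenate yields the same ion later.
7. Process some duplicates with water and no NaOH, because the bias in ryegrass is uncertain. More phenylalanine with less arogenate indicates conversion.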